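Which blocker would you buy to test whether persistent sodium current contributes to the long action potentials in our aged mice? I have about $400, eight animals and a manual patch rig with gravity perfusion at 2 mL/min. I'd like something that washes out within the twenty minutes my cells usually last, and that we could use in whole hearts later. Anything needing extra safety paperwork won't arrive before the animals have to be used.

I'd buy eleclazine (GS-6615) and compromise on washout. A few milligrams should fit your budget, normally without special paperwork, and it can be used in perfused hearts. Ranolazine washes out more easily, but at 30 µM it can lengthen mouse APs despite blocking late current, probably through other channels, even though mice have little IKr. Lower doses may not avoid this, so it could hide the contribution you're testing. Tetrodotoxin is the cleaner test but usually needs toxin approval.

1. Make a 10 mM stock in DMSO, freeze aliquots and dilute to 10 µM daily, with 0.1% DMSO in control solutions too. Going much higher adds peak sodium current block.
2. Pace at 1 Hz at a steady 35 to 37 °C. Record three minutes of stable baseline, five of drug and up to ten of washout. Recovery may be incomplete, so use a fresh coverslip each time and judge drift from time-matched vehicle cells. At 2 mL/min, a chamber of 0.5 mL exchanges in about a minute, plus tubing delay, which you can time with dye.
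3. Measure APD90 as your main endpoint, with upstroke velocity to check for peak current block. Aim for three or four drug cells and one vehicle cell per animal, and treat the animal as your replicate.
4. Include young mice if you can, because eleclazine can shorten healthy cells' APs too. Greater shortening in aged cells, backed by a larger late current, is what links the current to aging.
5. In a few separate cells, measure late current directly, using 500 ms steps from −120 to −20 mV with potassium and calcium currents blocked, and subtract the trace in drug.

Block may be partial, so a small response doesn't exclude a contribution. Mexiletine at 10 to 30 µM is a cheap, reversible second blocker worth ordering at the same time. It is less selective, but would be my choice if washout is essential. If a neighboring lab's tetrodotoxin approval can cover you, a few cells at 1 to 2 µM would strengthen the case.

Before using the first animal, run Tyrode's from both reservoirs and match flow and bath temperature, since a mismatch can look like a reversible drug effect.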